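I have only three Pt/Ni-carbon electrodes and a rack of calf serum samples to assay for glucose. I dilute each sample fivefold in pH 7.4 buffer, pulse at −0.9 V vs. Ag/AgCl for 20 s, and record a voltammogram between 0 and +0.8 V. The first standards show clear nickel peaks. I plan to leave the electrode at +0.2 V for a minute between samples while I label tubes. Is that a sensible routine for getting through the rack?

Best answer: Change that minute to −0.2 V, spent in the sample you just scanned. Sitting at +0.2 V, or even at zero, makes the electrode less reusable, so later sera would read low. The likely reason is that glucose reacts on NiOOH and leaves anionic gluconate, which stays bound while the nickel is oxidized. Keep the strong pulse for generating hydroxide on platinum, but don't count on it to clean. The best hold may vary, so repeat your top standard on separate electrodes at nearby potentials and pick whichever drifts least.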